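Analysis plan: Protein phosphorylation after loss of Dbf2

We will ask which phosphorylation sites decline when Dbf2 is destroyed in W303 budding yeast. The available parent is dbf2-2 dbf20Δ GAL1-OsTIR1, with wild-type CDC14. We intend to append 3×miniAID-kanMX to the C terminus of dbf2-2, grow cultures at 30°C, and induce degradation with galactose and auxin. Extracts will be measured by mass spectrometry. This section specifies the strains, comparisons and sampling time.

**Strains.** CDC14-TAB6-1 will be introduced before tagging. Without it, this fusion is lethal in W303 dbf20Δ cells even uninduced, chiefly through inadequate release of Cdc14 phosphatase from the nucleolus. With it, growth is efficient and induction still stops proliferation. Transformants will be selected on G418 at 25°C and sequenced at both loci.

**Eligibility.** Clones and their untagged parent will be spotted at 30°C on glucose and on 2% raffinose plus 1% galactose, each with and without 0.25 mM indoleacetic acid. A clone qualifies if it fails only on galactose plus auxin while the parent grows there.

**Comparisons.** Induced tagged cultures will be compared with uninduced tagged cultures and the identically induced parent. All will carry CDC14-TAB6-1, since deregulated Cdc14 could otherwise be mistaken for an effect of kinase loss.

**Sampling.** Induced cells can leave mitosis and rebud, so samples will not be treated as uniformly arrested. Because halted growth does not establish complete removal, we will fix the harvest time from a western blot time course.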